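Interferon-gamma staining is meant to count the T cells that recognise a peptide. After a day of stimulation, however, true responders have prompted bystander lymphocytes to make the same cytokine. Gating on T cells removes natural killer cells but keeps other bystanders, so the count stays inflated. Excluding one known impostor doesn't establish the identity of everything left.

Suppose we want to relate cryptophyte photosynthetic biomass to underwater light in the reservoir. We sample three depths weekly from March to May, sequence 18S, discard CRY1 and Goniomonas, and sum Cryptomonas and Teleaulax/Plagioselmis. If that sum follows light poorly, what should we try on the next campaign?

Here too, whatever survives an exclusion is credited with a function, although other cells may pass the same test. Genus assignment corresponds to the cytokine, and dropping the known heterotrophs to the T-cell gate. The bystanders are cryptophytes without chloroplasts, which can be abundant before the bloom and apparently get classified with photosynthetic relatives, though evidence is limited. They would inflate early values and blur the response to light. Immunologists can gate their bystanders out, but ours have no established label to exclude.

Removing CRY1 and Goniomonas therefore doesn't give a photosynthetic curve. Build it from cells scored for plastids:

1. At each date and depth, preserve an aliquot in Lugol's. Fix another with Lugol, formaldehyde and thiosulfate, collect on a 0.8 µm filter within 24 hours, and freeze.
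2. Count and measure chloroplast-bearing cryptophytes in settling chambers.
3. Label the filters by CARD-FISH with the general probe CryptoB, and score each positive cell for chloroplast autofluorescence, confirming that known phototrophs still fluoresce.
4. Relate light to plastidic biovolume, keeping reads as a separate series.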